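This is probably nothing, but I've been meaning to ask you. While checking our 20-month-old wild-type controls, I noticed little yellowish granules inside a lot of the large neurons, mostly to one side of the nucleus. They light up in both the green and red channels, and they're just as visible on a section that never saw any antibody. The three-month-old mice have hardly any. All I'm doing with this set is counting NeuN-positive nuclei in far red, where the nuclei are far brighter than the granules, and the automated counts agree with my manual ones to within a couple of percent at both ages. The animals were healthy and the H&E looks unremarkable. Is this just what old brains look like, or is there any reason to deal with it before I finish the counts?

Yes, that's what old brains look like, and you can finish your counts as you are. The granules are almost certainly lipofuscin, the undigested material that builds up in the lysosomes of long-lived cells. Yellowish clumps beside the nucleus in large neurons, fluorescence in several channels without antibody, and very little at three months make a textbook description. It's expected in healthy 20-month-old mice.

The only concern for your experiment would be the software mistaking granules for nuclei and inflating the counts in the old group. Lipofuscin does emit into far red, but your nuclei are much brighter, and the agreement with manual counts at both ages shows that it isn't causing a meaningful bias. Keep your staining and analysis settings as they are, since adding a quencher halfway through could dim the NeuN and create a batch difference. Save an image of the no-antibody section and put the manual comparison in your methods, which should satisfy any reviewer who asks.

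It would matter if you later used this tissue for dim or punctate signals in green or red, such as lysosomal markers or RNAscope, where the granules can pass for real labelling or colocalisation. For immunostaining, the usual remedy is 0.1% Sudan Black B in 70% ethanol, filtered and applied for about 10 minutes after the secondary. It adds some far-red background, so TrueBlack is the better choice if you keep NeuN in that channel. In either case, treat young and old sections alike.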